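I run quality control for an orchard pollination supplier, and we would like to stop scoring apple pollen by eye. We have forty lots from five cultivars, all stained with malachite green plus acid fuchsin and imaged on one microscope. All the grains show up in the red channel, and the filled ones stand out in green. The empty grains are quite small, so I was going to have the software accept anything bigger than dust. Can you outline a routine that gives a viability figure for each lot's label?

Use that permissive size limit for red only, and give green a higher one. Viable pollen can have little balloons of fuchsin-stained material attached, probably cytoplasm released during staining. Software can count them in green with no corresponding addition in red. At one balloon for every five viable grains, a 65% lot would be labeled 78%, and retesting would repeat the mistake. This happens in certain grapevine cultivars, but you will need to establish whether it does in your apples.

Start by browsing unprocessed pictures of all five cultivars for these balloons. Next, separate the channels and choose a threshold for each. Clean the masks by dilating, filling holes, and eroding, then divide touching grains with a watershed.

Now do the calibration, which deserves most of your time. Identify empty grains, viable grains, and balloons yourself in every cultivar, and record their areas. Place the red lower limit under the tiniest empty grain. Place the green lower limit just under the tiniest viable grain in whichever cultivar has the smallest pollen. You lose no empty grains this way, since red supplies the total. Keep the upper area and circularity limits loose, and do not borrow pixel values from another crop.

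For each lot, count around 1,000 grains in fields holding roughly 30–280. Add the fields together, divide green by red, and multiply by 100.

Before printing labels, draw the detected outlines on the photographs. Anything accepted in green should be an entire grain that red also accepted. Repeat the count with your original permissive green limit and look at the additional objects. If there are hardly any, the separate limits matter little for your pollen. Also compare the software with your visual scores cultivar by cultivar. Should balloons reach the size of viable grains, keep scoring those lots by eye or validate a requirement for a matching red object.

Label the figure as viability by staining. A germination claim needs its own test.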